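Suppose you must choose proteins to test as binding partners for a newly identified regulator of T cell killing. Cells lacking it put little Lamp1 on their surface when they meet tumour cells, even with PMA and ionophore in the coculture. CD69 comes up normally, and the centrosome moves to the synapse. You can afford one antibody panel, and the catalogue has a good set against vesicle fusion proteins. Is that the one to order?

That Lamp1 signal arises from two sources: often modest secretion driven by the drugs, and extra secretion requiring integrins to grip targets. Failed grip can spare both CD69 and centrosome movement. So before ordering, subtract drugs-only Lamp1 from drugs-plus-target Lamp1. If only that increment shrinks, test conjugation, ICAM-1 adhesion and integrin pulling, and favour partners such as talin if they fail. If the drugs-only response falls, fusion proteins become reasonable candidates. Findings differ between laboratories, so check that your controls respond to drugs alone and that blocking LFA-1 removes their increment.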